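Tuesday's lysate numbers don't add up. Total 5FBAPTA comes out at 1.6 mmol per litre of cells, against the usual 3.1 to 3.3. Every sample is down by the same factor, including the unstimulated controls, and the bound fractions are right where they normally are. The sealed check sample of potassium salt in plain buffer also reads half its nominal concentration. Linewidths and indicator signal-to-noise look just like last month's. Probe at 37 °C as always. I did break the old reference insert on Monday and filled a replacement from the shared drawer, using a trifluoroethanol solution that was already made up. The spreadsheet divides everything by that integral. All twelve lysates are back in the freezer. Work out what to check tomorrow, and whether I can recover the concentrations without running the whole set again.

The new insert almost certainly gives about twice the reference signal, and I should be able to rescale without rerunning the set. The sealed sample halved too, while indicator signal-to-noise held, so the lysates are fine.

Tomorrow I'll keep the insert exactly as it is and check these in order.

- I'll compare Tuesday's raw reference integral with last month's, at matched gain, scans and scaling. I expect it to have doubled.
- I'll check the stock label and insert bore. Stronger trifluoroethanol is likeliest, but a bore 1.4 times wider would also do it.
- I'll run the sealed standard, or fresh potassium salt of known concentration, against the insert at 37 °C, using Tuesday's settings and tube type. Repeating with a much longer delay will show whether reference saturation matters.

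The correction is the standard's nominal concentration divided by its apparent concentration at Tuesday's settings, which should be about 2. I'll take it from the standard, since forcing the lysates to 3.2 would be circular. It applies to total, free and bound concentrations, and the bound fractions stand.

If tomorrow's factor matches Tuesday's check sample within about 5%, I'll correct all twelve. If not, the insert may be leaking, so I'll use Tuesday's factor and verify it on one thawed lysate against a freshly calibrated insert.

Then I'll label the insert, give its calibration a spreadsheet cell and make a sealed spare.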